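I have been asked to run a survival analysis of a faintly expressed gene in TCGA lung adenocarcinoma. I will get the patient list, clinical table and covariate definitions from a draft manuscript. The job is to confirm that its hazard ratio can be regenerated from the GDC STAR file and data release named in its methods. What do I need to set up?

A faint gene in TCGA makes me pause. For LHFPL5, the STAR and legacy RSEM values order patients differently enough that significance can depend on the download. If I were asking whether this gene is associated with survival, I would name a primary source and fit matching models to both.

But my task is to regenerate one number from a specified pipeline and release. The input is fixed, and an RSEM estimate could neither confirm nor contradict that calculation. One model is right.

I need the exact file, the listed patients and the same endpoint, censoring rules, covariates and strata. I will check whether the values are already logged and copy the manuscript's scaling, since a hazard ratio per log unit differs from one per standard deviation. I will also match its handling of tied event times.

Then I can compare patient count, event count, hazard ratio and interval, tracing any mismatch through those settings. I will fit the single Cox model on the named release and report whether it reproduces.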